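When does a faint stain mean that little is there? In plant sections, some antibodies against cell-wall sugars label poorly in a salty buffer that suits others, probably because salt loosens their grip. The target looks scarce, and the successful antibodies seem to vouch for the method. A shared solution can handicap just its most sensitive users.

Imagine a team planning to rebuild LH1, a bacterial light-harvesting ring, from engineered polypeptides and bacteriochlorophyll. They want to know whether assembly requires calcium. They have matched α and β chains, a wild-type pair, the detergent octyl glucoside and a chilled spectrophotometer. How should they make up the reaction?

Whatever solution they pick, its ingredients will dwarf the reactants in number, and faint chemical influences can then govern the outcome. The engineered chains correspond to the sensitive antibodies, and wild type to the robust ones. An unsuitable buffer could hide weak assembly until calcium boosts it, turning a helper into an apparent necessity.

Although the evidence is sparse and the reason unknown, marginally stable LH1 can lose calcium-free assembly at an ionic strength, a charge-weighted measure of ion concentration, of only 0.06 M. Traditional phosphate buffer gives twice that, yet wild type assembles happily in it.

The team should work near 0.02 M, dissolving 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL with no extra salt. They should then split the reaction, give half 5 mM calcium chloride, and compare spectra at 4 °C.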